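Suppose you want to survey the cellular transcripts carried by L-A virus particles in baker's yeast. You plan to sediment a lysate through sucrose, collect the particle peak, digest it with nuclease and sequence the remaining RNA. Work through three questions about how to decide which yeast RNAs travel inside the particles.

**1. The essential step is to purify a matched L-A-free strain alongside yours and collect the same fractions. Why?**

This mock reveals what arrives without particles. In reovirus purification from mouse L929 cells, host RNA persists through organic extraction, CsCl banding and benzonase even when capsids are absent. Whether yeast on sucrose behaves likewise is something your mock must tell you, so nuclease resistance alone cannot settle the matter.

**2. How do you select transcripts?**

Start replicate preparations from equal cell numbers, handle them identically, and sequence equal fraction volumes. Borrow the reovirus cutoffs as a starting point. Filter in edgeR for more than 1 count per million (CPM) in two or more samples, then demand eightfold or greater enrichment over mock, adjusted p < 0.01, and mean log2 CPM above 0.5 in the particle samples. Verify hits by RT-qPCR on equal volumes of peak and mock. Also sequence whole-cell RNA from both strains at harvest, since a transcript that L-A simply induces could pass without being packaged.

**3. If 18S rRNA were abundant but not enriched, what could you conclude?**

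You could not yet place it inside or outside. Read counts are relative, so particles taking up much RNA without preference could resemble a mock containing very little. Measure quantity instead. Treat equal volumes of dialysed peak and mock, representing equal cell numbers, with benzonase at 1 U/µL for 1 h at 37 °C. Quench with EDTA, add a recovery spike when extracting, and perform 18S RT-qPCR with no-RT controls and an extraction blank. If the mock greatly exceeds the blank and lies within two cycles of the peak, background could supply much of the signal. If not, the mock fails to explain it, and you must test enclosure directly. For this survey, follow up the enriched transcripts and leave 18S off the cargo list.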